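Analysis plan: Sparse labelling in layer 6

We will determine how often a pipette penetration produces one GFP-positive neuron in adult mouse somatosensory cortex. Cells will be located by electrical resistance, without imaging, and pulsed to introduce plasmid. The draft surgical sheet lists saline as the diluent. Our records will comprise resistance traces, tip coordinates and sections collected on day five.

We will replace saline before collecting data, because it can permit cell detection while yielding no expression. Plasmid will go into 125 mM potassium gluconate, 10 mM NaCl, 20 mM HEPES, 3 mM Mg-ATP and 0.4 mM Na-GTP (pH 7.3, 290 mOsm). Eligible contacts must show an 8–10% resistance increase, where advancement ends, and spontaneous or evoked spikes. Yield will be histologically identified neurons divided by all penetrations, including rejected ones. Because evidence for this solution is limited, we will assess three brains before continuing.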